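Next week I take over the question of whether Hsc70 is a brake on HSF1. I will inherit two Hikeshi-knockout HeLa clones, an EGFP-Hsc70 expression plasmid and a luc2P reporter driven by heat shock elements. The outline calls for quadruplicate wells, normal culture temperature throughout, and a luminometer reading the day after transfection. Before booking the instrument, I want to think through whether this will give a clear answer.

Ordinarily I would overexpress the chaperone and look for less light, but in these knockouts plain EGFP-Hsc70 yields more. So does an export-tagged version. With Hikeshi gone, Hsc70 needs another route into the nucleus, and giving it a nuclear localization signal makes the reporter fall sharply with dose. I will titrate that construct in both clones, keeping the other two as controls and total DNA equal. Because luciferase is an HSP70 client, I will call Hsc70 a brake only if qPCR shows HSPA1A and DNAJB1 falling too.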